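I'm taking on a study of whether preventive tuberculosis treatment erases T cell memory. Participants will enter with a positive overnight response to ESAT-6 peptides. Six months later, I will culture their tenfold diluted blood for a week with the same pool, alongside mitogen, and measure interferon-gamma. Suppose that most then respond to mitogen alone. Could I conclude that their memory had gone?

People will ask whether the pool suits these participants' tissue types, but their entry responses settle that.

What bothers me is that only the second measurement requires a perishable component to survive for days. Wherever enzymes remain active, a longer procedure leaves less of what they attack. In Golgi-Cox staining of thawed, unfixed brain, warm tissue digests itself, and the sparse neurons could be mistaken for a real shortage.

My peptides could be similarly eaten away, probably by blood proteases, before the responding cells have multiplied. Follow-up would read low with or without treatment, and I would credit the drugs with the difference. Mitogen can't tell me whether antigen survived.

So I couldn't draw that conclusion. A pool can work overnight and still produce almost nothing after a week in whole blood. I'll use one assay at both visits: peptides overnight for circulating effectors, or recombinant ESAT-6 for the week-long response. The protein will go in at 5 µg/mL, with endotoxin held under about 0.1 EU/mL. Other groups' findings are inconsistent, so I'll check both formats at both durations beforehand, using untreated sensitised donors and unexposed controls. If untreated donors also lose their peptide response in the long assay, that loss can't count as evidence of a treatment effect.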